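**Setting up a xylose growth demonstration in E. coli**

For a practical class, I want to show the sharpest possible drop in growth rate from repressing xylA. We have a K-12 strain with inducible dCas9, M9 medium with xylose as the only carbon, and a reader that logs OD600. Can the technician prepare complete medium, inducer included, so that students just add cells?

Growth curves can show a weaker knockdown when a gene required for the only carbon source is repressed from inoculation. Keep the inducer separate. Have students add it when ln(OD) starts rising linearly on xylose, while blank-corrected OD is under an eighth of its usual plateau. That leaves three doublings to dilute existing XylA, and may nearly halve the minimum growth rate compared with premixing. Measure that minimum from slopes over short windows. The advantage may not transfer to E. coli, so rehearse both schedules before class.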